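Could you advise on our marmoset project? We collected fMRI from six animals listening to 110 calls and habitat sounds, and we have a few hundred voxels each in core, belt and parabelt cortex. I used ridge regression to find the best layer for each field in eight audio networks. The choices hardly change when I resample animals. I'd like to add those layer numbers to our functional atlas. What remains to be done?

Reassign the layers using representational similarity analysis: compute 1 − Pearson r between patterns for every sound pair, then choose layers by Spearman correlation with each field's dissimilarities. Unlike ridge, this cannot downweight features the brain lacks, a difference that resampling animals never probes.

Across network-field pairs, correlate relative depths between metrics, then between halves of your animals within each metric. Weak split-half agreement means noise. Strong split-half agreement with much weaker between-metric agreement means metric dependence. Human findings may not transfer, so check. Label disputed layers by metric, and claim only what both support, possibly just the fields' order.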